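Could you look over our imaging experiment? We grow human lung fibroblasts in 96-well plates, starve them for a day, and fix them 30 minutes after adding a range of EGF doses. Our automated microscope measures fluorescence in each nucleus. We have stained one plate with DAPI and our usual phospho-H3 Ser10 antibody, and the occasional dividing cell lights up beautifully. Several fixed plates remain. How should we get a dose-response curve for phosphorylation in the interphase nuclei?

Stain the remaining plates with an H3K9me2S10ph antibody as your main readout, keeping your usual antibody in matched wells. In starved fibroblasts, EGF's detectable effect is on tails that also carry dimethyl-lysine 9. Many Ser10 antibodies cannot bind those tails, whether on a membrane or in a nucleus, so your curve could be flat despite a real response. Bright dividing cells cannot tell you whether yours is affected.

1. Test the new antibody on spotted unmodified, K9me2, S10ph and K9me2S10ph peptides at 0.5 and 1 µg. Accept it only if it recognizes the combination alone.
2. Block with BSA, titrate each antibody, and set exposures for interphase nuclei.
3. Exclude mitotic cells by DAPI morphology, since their dual-mark signal would distort the averages. Check that DNA profiles agree across doses.
4. Subtract background, normalize to total H3 staining, and divide each well's average by the vehicle mean. Fit each mark separately, using independent cultures as replicates.

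Experience elsewhere is mixed, so first compare both stains in vehicle wells and at your dose nearest 750 pM.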